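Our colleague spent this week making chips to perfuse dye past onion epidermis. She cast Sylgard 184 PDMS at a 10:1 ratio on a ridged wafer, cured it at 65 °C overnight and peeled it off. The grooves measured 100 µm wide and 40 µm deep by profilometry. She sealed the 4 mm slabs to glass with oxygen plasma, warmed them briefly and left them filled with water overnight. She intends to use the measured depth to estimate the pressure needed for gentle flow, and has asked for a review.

Her procedure is sound, and she can use the 40 µm depth.

A depth measured before sealing becomes misleading when the sealing process softens and deforms the channel walls. That happens with solvent-cast poly(vinyl acetate)/cellulose nanocrystal films, which can lose half or more of their groove depth on soaking and thermal bonding unless they are first hot-pressed on the mold. Her slabs, however, are cured PDMS. This crosslinked rubber takes up very little water and does not flow on mild heating, and plasma bonding joins the surfaces without softening the bulk. Pressing has nothing to correct here. A thick slab also readily supports a channel only two and a half times as wide as it is deep.

She should finish the work in the ordinary way.

1. Inspect each channel under the microscope for debris and unbonded patches, and check that the ports are clear.
2. Submerge each chip and gently push air through it. Keep those that release bubbles only at the outlet.
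3. Refill the channels with water and flush out trapped air.
4. Measure the channel length L and choose the flow rate Q.
5. Calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)] in SI units, with width w = 100 µm, height h = 40 µm and viscosity μ of about 0.001 Pa·s for dilute aqueous dye at room temperature. For a channel 20 mm long carrying 1 µL per minute, this gives about 0.8 kPa.
6. Add the pressure drop in the tubing and any tissue chamber, then confirm the flow by weighing the liquid collected over a timed interval, with the vial covered against evaporation.

PDMS channels can bulge at high pressure, but that effect is negligible at around a kilopascal. She can go ahead with the chips she has made.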